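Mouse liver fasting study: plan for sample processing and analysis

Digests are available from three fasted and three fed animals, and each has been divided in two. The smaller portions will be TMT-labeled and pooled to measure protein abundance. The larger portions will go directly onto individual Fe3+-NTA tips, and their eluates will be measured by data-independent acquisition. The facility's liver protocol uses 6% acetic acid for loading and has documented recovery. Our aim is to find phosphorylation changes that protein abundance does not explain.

**Preparation.** The facility protocol will be followed unchanged. TMT compromises enrichment when it is attached before loading, because tagged phosphopeptides may fail to stay on the resin in buffers developed for untagged ones. Such samples warrant 0.5% acetic acid at approximately pH 3 and their own recovery test. In this design, the tagged portions never touch an Fe3+-NTA tip. The enriched portions are unmodified digest, so both the 6% buffer and the documented recovery remain appropriate.

**Quantification.** Equal masses from all animals will be enriched in one session and injected in randomized order. Phosphopeptide intensities and protein reporter intensities will be normalized separately on a log2 scale. Ambiguously localized sites will be excluded from site-level conclusions.

**Inference.** Each site's adjusted effect will equal its fasted-versus-fed log2 fold change minus that of its parent protein. We will test this by subtracting protein values from site values within each animal and comparing the groups, with Benjamini-Hochberg correction. Sites lacking a protein measurement will be reported separately as unadjusted.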